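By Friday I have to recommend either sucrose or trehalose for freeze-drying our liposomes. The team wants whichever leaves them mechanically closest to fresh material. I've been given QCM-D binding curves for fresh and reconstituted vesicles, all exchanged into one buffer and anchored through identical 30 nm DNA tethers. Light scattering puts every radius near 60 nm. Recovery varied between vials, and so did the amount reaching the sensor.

Dissipation from tethered vesicles scales roughly as coverage^0.85, whereas frequency shift scales linearly. Halving capture thus raises ΔD/|Δf| about 10%, and I could reject a sugar merely for poor recovery. Extrapolating won't rescue me, since the ratio never levels off within reach.

I'll baseline both signals right before binding, check that the log-log slopes all lie near 0.85, and take the geometric mean of ΔD/|Δf|^0.85 across binned points above noise. My recommendation goes to the sugar whose prefactor sits nearest the fresh value, provided the distinction exceeds replicate scatter.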